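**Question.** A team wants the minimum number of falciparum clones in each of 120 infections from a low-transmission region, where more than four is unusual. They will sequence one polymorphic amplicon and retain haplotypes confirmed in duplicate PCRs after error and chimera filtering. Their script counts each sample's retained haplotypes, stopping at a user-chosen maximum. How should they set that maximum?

**Model answer.** Sequencing errors might seem to demand a low limit, but filtering and duplicate confirmation already address them.

An upper bound on clone number recalls THE REAL McCOIL's categorical method, where a generous maxCOI can give homozygous single-clone samples very high estimates, especially with many missing or minor-allele calls. Although the cause is uncertain, that error requires a model that can propose clones nobody observed.

This script only counts. One retained haplotype gives a count of one whether the maximum is 4 or 40, so spare range cannot inflate anything, while a tight limit could truncate a real mixture. Choose a generous maximum, such as 50, and report the counts as minimum clone numbers.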